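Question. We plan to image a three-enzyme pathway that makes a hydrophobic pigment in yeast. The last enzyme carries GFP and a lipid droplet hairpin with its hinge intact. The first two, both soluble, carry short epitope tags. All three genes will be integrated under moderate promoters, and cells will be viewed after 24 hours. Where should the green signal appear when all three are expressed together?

Model answer. One might fear that the fusion will remain cytosolic, but it retains the hinge needed for targeting.

Expressing several proteins together also raises the possibility that they will contend for something scarce. In peptide database searches, similarly, wrong candidates can win the spectra that the true sequence needed. Such losses require rival claimants. When several enzymes are anchored to droplets, they apparently compete for surface and can yield much less than the best single fusion. Reports vary, which is why those designs are checked against single anchors, beginning with the enzyme whose substrate is most hydrophobic, in either orientation.

Here, however, only one enzyme has an anchor. Epitope tags do not send its partners to droplets, so they claim none of that surface. Expect green rings or spots at the droplets, and image the strain as planned.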